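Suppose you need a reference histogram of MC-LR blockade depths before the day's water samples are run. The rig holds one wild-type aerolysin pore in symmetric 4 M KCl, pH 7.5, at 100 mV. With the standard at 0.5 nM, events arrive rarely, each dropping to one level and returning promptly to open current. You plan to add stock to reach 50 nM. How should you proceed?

1. Confirm the event shape in the raw trace. Excess MC-LR, such as 2 µM, causes two-level blockades that often stay blocked. Your events are clean and your standard is sub-nanomolar, so nothing calls for dilution.
2. Add stock to 50 nM as planned, keeping salt and voltage constant. More molecules will reach the pore, and MC-LR gives usable events at this concentration.
3. Look over the new trace as you normally would, then collect the reference histogram at 50 nM.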